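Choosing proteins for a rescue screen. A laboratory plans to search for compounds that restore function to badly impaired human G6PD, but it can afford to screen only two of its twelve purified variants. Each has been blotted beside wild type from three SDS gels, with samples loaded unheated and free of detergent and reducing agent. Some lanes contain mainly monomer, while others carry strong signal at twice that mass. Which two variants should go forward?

The choice depends on recognizing what damage looks like on partially native PAGE. Although monomers are inactive, picking the most monomeric samples may fill the screen with healthy enzyme, because wild type itself runs as roughly 70% monomer. Variants with impaired structural NADP+ binding resist dissociation and form a slow, dysfunctional dimer.

Confirm that all samples were incubated alike. Measure the monomer and each of the three possible bands near 116 kDa, subtract background, and calculate:

Band fraction = band / (top + middle + bottom + monomer).

Compare each fraction with wild type across the independent runs, using one-way ANOVA with Dunnett's test. Shortlist variants whose top fraction rises as monomer falls. Advance two whose shift disappears on full denaturation and whose defects are confirmed by activity and size-exclusion chromatography. The amount of top dimer is only a tentative guide to severity, and an ordinary lane does not prove normal function.

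Experience differs between laboratories, so verify the pattern with wild type and the defective control K403Q before committing the budget.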